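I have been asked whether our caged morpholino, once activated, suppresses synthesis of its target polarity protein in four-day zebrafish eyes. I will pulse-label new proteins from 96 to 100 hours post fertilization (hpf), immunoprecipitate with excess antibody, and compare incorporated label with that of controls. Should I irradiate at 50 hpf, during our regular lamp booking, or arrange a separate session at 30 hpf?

I would be stopping translation in cells that already contain the product, and inherited molecules can hide a perfectly good block. That is probably why uncaging at 50 hpf barely changes photoreceptor shape, and why an experiment on their differentiation, which begins around 52 hpf, needs light at about 30.

For old protein to mislead me, though, it has to contribute to my measurement. Anything made before the pulse carries no label. It may well linger, and the photoreceptors may look entirely normal, without adding to my signal. Nor will it crowd out labelled molecules, with antibody in excess. Release and binding have 46 hours to finish, which is ample.

I will use the regular booking at 50 hpf and compare label incorporation as planned.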